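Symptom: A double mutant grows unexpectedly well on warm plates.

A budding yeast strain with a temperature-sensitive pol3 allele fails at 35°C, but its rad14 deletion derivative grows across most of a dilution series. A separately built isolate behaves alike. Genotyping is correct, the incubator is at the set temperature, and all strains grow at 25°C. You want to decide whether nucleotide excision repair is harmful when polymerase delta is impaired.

Possible cause: The isolates may have regained Pol3. Many temperature-sensitive proteins are unstable, and anything that raises their abundance eases the defect. A mutagenic allele also supplies suppressors, which slow growth can enrich even at 25°C. Building the strain again exposes it to the same pressure, so repetition alone cannot implicate RAD14.

Action: Complete the first two steps before interpreting the plates.

1. Blot the exact isolates you spotted. Culture them at 25°C alongside the wild type and the pol3 single mutant, then move everything to 35°C until Pol3 is depleted in the single mutant. Try three hours initially and adjust for your allele. Include a loading control.

2. Judge each double against the heated single mutant. A restored band disqualifies that isolate as evidence of how cells manage with little Pol3. Record that rescue accompanies restored protein, and make no pathway claim.

3. Remove a second excision repair gene. Choose RAD2, since RAD1 and RAD10 also function in recombination. If growth does not improve, loss of the pathway is an unlikely explanation.

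4. Sporulate a heterozygous diploid and score fresh tetrads. Include any important combination that was expected to be sick but looked neutral, because suppression can also conceal lethality. Blot rare survivors. A Pol3 degron provides a separate test of the interaction.

5. Determine why the protein returned before calling the strain suppressed. The deletion might itself affect Pol3 levels. Backcross to see whether growth separates from the deletion marker, reintroduce RAD14, and sequence pol3. The suppressor explanation rests on inference and its frequency is unknown, so your strains need these checks.

Resolution: Propose a role for excision repair when Pol3 remains low, the rad2 deletion also rescues, and rescue segregates with rad14 and is lost on complementation. A faint band still allows suppressors that improve activity or bypass the defect. If your allele's protein is inactive but never disappears, base the decision on the genetics.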